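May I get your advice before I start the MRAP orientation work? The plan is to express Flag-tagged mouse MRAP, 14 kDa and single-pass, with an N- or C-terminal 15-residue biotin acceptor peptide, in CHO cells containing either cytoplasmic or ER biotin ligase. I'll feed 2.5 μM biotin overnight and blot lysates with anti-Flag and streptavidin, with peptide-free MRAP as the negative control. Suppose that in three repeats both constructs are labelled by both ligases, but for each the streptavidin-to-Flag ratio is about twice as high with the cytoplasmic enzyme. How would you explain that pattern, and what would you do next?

The obvious reading is dual topology. Each end of MRAP is found in both the cytoplasm and the ER lumen, so this single-pass protein must insert both ways round.

Does the twofold difference mean one orientation is favoured? That would give reciprocal results: if most N termini were cytoplasmic, most C termini would be luminal. You see the same preference at both ends, which points to the cytoplasmic ligase labelling about twice as efficiently, through its expression level or access to biotin and ATP. Allowing for that, the two orientations come out roughly equal.

What could undo this is labelling in the wrong compartment. But with one fixed orientation and some stray ligase, I'd still expect the two constructs to favour opposite enzymes. To get matching ratios, compartment specificity would have to fail almost completely, for example through extensive labelling after lysis. That is unlikely in a cold, dilute lysate without added ATP. Your peptide-free control covers endogenous biotinylated bands.

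Next, I'd run a single-pass protein of known orientation, tagged at either end, with both ligases and the same lysis conditions, to calibrate their efficiencies. I'd then stain intact cells for Flag placed at either terminus, to see whether both orientations reach the surface.

The reading that holds is dual topology in roughly comparable amounts, with the twofold difference reflecting the ligases.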